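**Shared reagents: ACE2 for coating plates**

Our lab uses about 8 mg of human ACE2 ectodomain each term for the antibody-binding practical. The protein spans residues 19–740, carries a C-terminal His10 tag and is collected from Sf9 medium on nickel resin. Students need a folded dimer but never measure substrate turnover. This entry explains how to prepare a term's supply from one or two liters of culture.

1. **Use the T371W construct.** Wild-type ACE2, a zinc carboxypeptidase, can digest its own tag in the flask, leaving plenty of secreted protein that nickel cannot catch. Filling the substrate pocket with tryptophan prevents this and gives around 10 mg/L.
2. **Leave EDTA out.** Chelation also saves the tag, but brings recovery down to 1 mg/L or below.
3. **Probe pilot medium for both ACE2 and His.** A His blot alone cannot distinguish lost tags from absent protein. Repeat this after changing host, linker or timing, because the expected yield may not carry over.
4. **Add about 20 mL of P2 baculovirus per liter at 2 million cells/mL.** Collect after 96 hours unless the pilot favors another time.
5. **Pass filtered medium over EDTA-resistant nickel resin.** Remove contaminants with 50 mM HEPES pH 7.5, 150 mM NaCl and 20 mM imidazole. Release ACE2 with 300 mM imidazole.
6. **Check the batch.** Gel filtration with light scattering should indicate 160–175 kDa, confirming dimers. Assay activity beside wild type, because some remains.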